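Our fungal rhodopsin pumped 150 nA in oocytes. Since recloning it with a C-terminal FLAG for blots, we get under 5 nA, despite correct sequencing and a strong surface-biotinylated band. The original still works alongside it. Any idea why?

The FLAG tag itself is most likely interfering with pumping. Many rhodopsins tolerate C-terminal tags, but in some even a short epitope can nearly abolish the current. The protein is made and reaches the surface, and the original working alongside it clears the oocytes, retinal and light. FLAG is small but highly charged, and on the C-terminus it sits on the cytoplasmic side, where it could disturb proton uptake or the packing of the last helix, which carries the retinal lysine. That is particularly plausible if it is attached directly to a short tail.

The other possibility is that recloning changed something else. Compare the two full constructs for a trimmed tail, added junction residues, or a lost fusion partner or trafficking signal, since a sequence can match its design and still differ from the original in ways that matter. Also probe your biotinylated fraction for an intracellular protein, because leaky oocytes can make protein trapped inside look as though it is on the surface.

The cleanest test is to put a stop codon just before the FLAG in the new plasmid. If the current returns, the tag is responsible. If it doesn't, go back to the original backbone and add tags there.

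To save a round, make three replacements at the same time. In the first, put the Kir2.1 Golgi trafficking signal between the rhodopsin and the FLAG. This can restore current to a tagged pump, through spacing, trafficking or both, though it may not work for yours. Make another with a flexible glycine and serine linker of 10 to 15 residues before the FLAG, and one with a less charged tag, such as HA or 1D4, on the same linker, bearing in mind that any epitope may cause the same trouble. The 1D4 tag must be at the very C-terminus. Inject equal amounts of freshly made, gel-checked cRNA into one batch of oocytes alongside the original, and record before blotting so you can compare current with surface signal.

If the C-terminus tolerates nothing, try an N-terminal tag, placed after any signal peptide, and recheck function because that can affect membrane insertion. The fallback is an antibody against the native tail. Until a tagged version gives normal currents, keep the original for functional work, and don't use the FLAG version's blots as a measure of the working pump. When you run the new samples, warm them at 37°C rather than boiling, as rhodopsins aggregate readily.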